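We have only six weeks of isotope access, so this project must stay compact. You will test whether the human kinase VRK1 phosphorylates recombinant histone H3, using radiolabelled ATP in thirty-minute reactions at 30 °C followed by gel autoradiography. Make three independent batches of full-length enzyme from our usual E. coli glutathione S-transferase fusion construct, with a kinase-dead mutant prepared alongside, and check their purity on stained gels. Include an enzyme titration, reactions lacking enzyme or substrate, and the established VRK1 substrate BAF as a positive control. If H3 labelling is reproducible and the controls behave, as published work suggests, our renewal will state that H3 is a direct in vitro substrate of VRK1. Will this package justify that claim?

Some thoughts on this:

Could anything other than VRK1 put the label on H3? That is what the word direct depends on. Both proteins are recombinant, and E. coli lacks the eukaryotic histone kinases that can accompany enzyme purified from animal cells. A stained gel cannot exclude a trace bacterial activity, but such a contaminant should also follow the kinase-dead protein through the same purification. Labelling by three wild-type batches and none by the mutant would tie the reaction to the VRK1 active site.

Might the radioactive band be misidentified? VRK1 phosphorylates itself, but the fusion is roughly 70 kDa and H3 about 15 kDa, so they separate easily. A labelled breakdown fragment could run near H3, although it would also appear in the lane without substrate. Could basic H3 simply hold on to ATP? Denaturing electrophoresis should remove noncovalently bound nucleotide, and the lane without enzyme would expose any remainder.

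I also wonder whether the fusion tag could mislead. GST has no kinase activity, but it is a large, dimerizing partner present in every batch. Could it change which proteins get phosphorylated? If so, the dead mutant would still be blank, because the same active site does the work. BAF would still label, and the titration would still rise. Published work using a similar fusion could share the problem.

That shows the controls leave a gap, without telling me whether anything falls through it. For that I must rely on the limited experimental evidence on this enzyme: GST-VRK1 preparations can label H3, yet lose detectable labelling once the tag is removed, while remaining active on their established substrate. The cause is unsettled, and weak activity may still appear in other assays.

No, the package supports a claim only about the fusion preparation. Cleave half of one batch, remove the free GST and protease, and mock-treat the other half. Compare both on H3 and BAF at matched molar concentrations, which fits within six weeks. H3 labelling may well disappear, so credit VRK1 only if it survives.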